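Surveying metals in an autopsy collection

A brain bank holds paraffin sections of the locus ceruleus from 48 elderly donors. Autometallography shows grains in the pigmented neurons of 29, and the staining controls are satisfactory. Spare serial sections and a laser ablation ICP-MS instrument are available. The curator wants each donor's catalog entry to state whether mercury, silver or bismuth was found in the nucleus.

All 48 donors need a map, including the 19 without grains. Although autometallography responds to minute deposits, they must be reactive and inorganic. Ablation needs more metal but accepts any chemical form. Neither result can therefore decide who receives the other test.

Allow for half or more of the unstained donors to show a metal, most often silver. This estimate rests on limited material, and the explanation by chemical form is inferred.

On adjacent sections, map silver-107, mercury-201 and bismuth-209, comparing the same side of the pons. Score the maps blind to staining, with thresholds from blanks and surrounding tissue. Catalog each donor as positive by both methods, stain alone, ablation alone or neither, with the last meaning "undetected." To check how often the stain misleads locally, divide the ablation-only count by 19 and attach a binomial interval.

A silver map beside a positive stain does not identify the grains. Under cyanide safety procedures, treat another section with potassium cyanide to remove silver, then stain it. Loss of grains supports silver, and persistence points to mercury or bismuth.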